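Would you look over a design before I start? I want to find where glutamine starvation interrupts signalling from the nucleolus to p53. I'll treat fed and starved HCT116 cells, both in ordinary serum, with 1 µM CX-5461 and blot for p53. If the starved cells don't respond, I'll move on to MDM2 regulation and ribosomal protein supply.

First establish that the drug is acting. In glutamine-starved HCT116 cells, uL5 and uL18 synthesis continues, yet 1 µM fails to reduce pre-rRNA, so flat p53 cannot locate a block further along.

Collect RNA with every lysate and quantify pre-rRNA by RT-qPCR of its 5′ external transcribed spacer. Compare both readouts with vehicle-treated cells in the same medium. When neither changes, go up to 10 µM for 8 hours, which restores the pre-rRNA fall and the p53 rise. Include that dose in your first run, and base the mechanistic work on it.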